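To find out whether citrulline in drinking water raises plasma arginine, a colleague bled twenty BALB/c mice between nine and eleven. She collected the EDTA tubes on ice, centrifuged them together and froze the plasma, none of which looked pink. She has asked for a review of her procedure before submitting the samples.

Chilling tubes for one shared spin is customary, but it does not reliably preserve mouse arginine. Two hours on ice can leave it under 20 µM, with ornithine over 150 µM, probably through arginase activity. Clear plasma is no guarantee. She should repeat the collection, centrifuging each tube immediately and quick-freezing its plasma for storage at −80°C. Losses are uneven, so no single correction will work. How often this happens is unknown, but she can check her own conditions by splitting fresh draws between immediate and delayed spins.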